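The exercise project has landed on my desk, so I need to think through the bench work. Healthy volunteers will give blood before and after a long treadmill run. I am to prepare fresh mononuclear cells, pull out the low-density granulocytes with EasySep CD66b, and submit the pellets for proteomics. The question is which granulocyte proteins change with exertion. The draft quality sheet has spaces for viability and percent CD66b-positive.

What else could be in those pellets? In adults with surgical sepsis, the same kit pulls CD66b-dim CD14⁺ monocytic cells out of fresh blood mononuclear cells together with the granulocytes. I can't assume that for healthy runners. If it holds, though, a change in cell proportions would look like protein regulation, and my quality sheet would miss it.

I'll test a few products from each time point. After Fc blocking, I'll stain for viability, CD66b, CD14 and, as backup, CD15. A tube missing only CD66b will set that cutoff. I'll gate live singlets without trimming away monocytes, then count the CD14⁺ CD66b-dim cells, even those under the cutoff.

If they would contribute negligible protein, I'll carry on with a CD14 column added to the sheet. If they matter, I'll give both percentages and describe the proteome as mixed. Since the project is about granulocytes, I would then try sorting CD66b-bright CD14⁻ cells, and book the mass spectrometer once their composition, recovery and activation look acceptable.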